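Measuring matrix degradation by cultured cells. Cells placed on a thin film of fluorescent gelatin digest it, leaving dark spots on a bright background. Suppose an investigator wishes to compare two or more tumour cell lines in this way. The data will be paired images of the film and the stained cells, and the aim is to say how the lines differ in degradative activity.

Treat the gelatin under cells and the gelatin between them as separate compartments. In one mouse melanoma line, losing a protease can cut distant spots more than tenfold while only slightly lowering the count beneath each cell that still degrades. Scoring under cells alone misses the larger change, and pooling conceals the difference. The pattern is not established for human melanoma, other cancers or three-dimensional matrix, so look for distant spots in whatever cells you use.

Plate equal numbers sparsely enough to leave open gelatin, and incubate for the same time; 24 hours works. Include a coverslip without cells to estimate false spots. Threshold the cell image and subtract its area from the field to obtain the cell-free area. Then calculate three readouts.

- The percentage of degrading cells is 100 × cells with underlying spots ÷ all cells.
- Local activity is underlying spots ÷ degrading cells.
- Distant activity is outside spots ÷ cell-free area.

The percentage is insufficient alone, since it can stay level while both activities change severalfold.

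How distant spots form is unsettled. Protease may arrive on secreted vesicles, or the spots may be footprints of cells that moved on. When lines differ in distant activity, track live cells on the same gelatin, for example every 10 minutes for 16 hours. If the line with more distant spots is faster, travel remains a confound. Similar speeds argue against greater travel, although more active cells could still leave more footprints.

Before proposing secretion, perform zymography and immunoblots on serum-free conditioned medium, loaded by cell count. Then deplete the candidate protease and repeat all three readouts. These checks test release and dependence, but do not prove that released protease makes the spots.

If distant spots do not exceed the blank, under-cell counts capture the visible degradation, though diffuse protease activity could escape notice. If they exceed it, report both compartments without inferring secretion from position.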